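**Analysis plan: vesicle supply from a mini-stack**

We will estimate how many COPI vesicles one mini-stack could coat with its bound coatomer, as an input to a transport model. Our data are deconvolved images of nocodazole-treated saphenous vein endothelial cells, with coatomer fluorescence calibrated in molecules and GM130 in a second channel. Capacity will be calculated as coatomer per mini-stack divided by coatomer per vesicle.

Because roughly half the dispersed objects may be stack dimers, per-object averaging could inflate capacity about 1.5-fold. We will therefore segment GM130 without splitting pairs and assign each object max(1, round(L/l)) stacks, where L is its length and l is initially 0.6 μm. Each cell's summed, background-corrected coatomer in these objects will be divided by its summed stacks, and then by coatomer per vesicle.

Since support for pairing varies between laboratories, we will check both pairing and l by electron microscopy and report our observed dimer fraction.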